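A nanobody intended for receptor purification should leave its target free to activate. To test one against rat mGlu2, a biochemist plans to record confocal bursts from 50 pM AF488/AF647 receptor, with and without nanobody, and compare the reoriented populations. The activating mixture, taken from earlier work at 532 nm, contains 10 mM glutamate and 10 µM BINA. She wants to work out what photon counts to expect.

Lower BINA to 1 µM for this 488 nm measurement. A receptor of brightness S crossing in time t yields St photons. The solution adds (B + kc)t, where B is buffer background and kc is fluorescence from BINA at concentration c. Subtraction removes the mean but leaves Poisson noise, so signal-to-noise equals St/√[(S + B + kc)t]. Cutting c tenfold cuts BINA's variance contribution tenfold, keeping bursts discernible, while saturating glutamate with 1 µM still reorients mGlu2 fully. Since k is unquantified, measure blanks with and without BINA, and confirm this construct's saturation by comparing reorientation at both doses under green excitation.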